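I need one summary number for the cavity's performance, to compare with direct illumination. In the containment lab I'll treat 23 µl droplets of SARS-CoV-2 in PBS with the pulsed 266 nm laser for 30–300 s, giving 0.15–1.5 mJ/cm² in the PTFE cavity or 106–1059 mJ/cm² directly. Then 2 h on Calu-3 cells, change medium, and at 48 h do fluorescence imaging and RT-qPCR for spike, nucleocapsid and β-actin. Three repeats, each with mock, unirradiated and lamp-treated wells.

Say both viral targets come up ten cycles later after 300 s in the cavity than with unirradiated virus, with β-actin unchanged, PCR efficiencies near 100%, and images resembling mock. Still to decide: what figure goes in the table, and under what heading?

Enter about 3.0 under "Log₁₀ reduction in viral RNA yield at 48 h versus unirradiated virus", with the dose alongside (1.5 mJ/cm², 300 s). Ten cycles at 100% efficiency is 2¹⁰, roughly 1,000-fold or 99.9%, and unchanged β-actin means no correction is needed.

Could substantial infectious virus have survived unseen? That is unlikely, because 48 h in Calu-3 cells allows several replication cycles, so a large surviving fraction would raise both RNA targets and show in the images. Any leftover RNA from inactivated inoculum would make the reduction look smaller. A few survivors remain compatible with a three-log figure. I'll calculate the direct illumination results identically and compare the doses giving the same reduction.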